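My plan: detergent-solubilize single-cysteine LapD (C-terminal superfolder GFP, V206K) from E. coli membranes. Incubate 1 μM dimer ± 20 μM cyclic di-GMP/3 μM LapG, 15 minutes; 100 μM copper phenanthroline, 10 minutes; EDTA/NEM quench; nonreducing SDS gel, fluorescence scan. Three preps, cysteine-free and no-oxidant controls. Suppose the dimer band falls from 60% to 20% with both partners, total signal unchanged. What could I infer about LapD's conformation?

Copper phenanthroline promotes disulfide formation between cysteines that come within a few ångströms in a suitable orientation. With one cysteine per subunit, the SDS-resistant dimer band reports how readily two copies of that position meet. Superfolder GFP stays fluorescent in unboiled samples, so band intensities give the crosslinked fraction, and V206K suppresses association through the tag.

LapG is a cysteine protease, so could it lower the band by degrading LapD or using up oxidant? Unchanged total signal, with the difference returning to full-length monomer, argues against degradation, and 3 μM LapG offers far too little thiol to exhaust 100 μM of a catalyst regenerated by oxygen.

With clean controls and agreement across the three preps, the fall from 60% to 20% indicates that cyclic di-GMP and LapG together shift LapD toward a conformation in which these cysteines are farther apart, less favourably oriented or less accessible. It does not imply that the native dimer dissociates, or give a distance or state occupancy. Adding each partner alone would show whether both are needed.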